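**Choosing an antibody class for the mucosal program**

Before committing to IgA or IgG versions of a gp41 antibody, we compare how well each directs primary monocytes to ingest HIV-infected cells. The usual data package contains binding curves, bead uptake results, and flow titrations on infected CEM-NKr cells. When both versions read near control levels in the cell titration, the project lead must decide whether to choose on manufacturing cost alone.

The telling detail is the CEM-NKr target, which is larger than the monocyte expected to engulf it. That probably holds both curves at background and can conceal a real difference between classes. Bead results do not validate this target.

1. Postpone the decision, because two baseline readings do not establish equivalence.
2. Retest on activated primary CD4+ T cells, which monocytes can enclose. This is the essential change, and cultures that are 10–40% p24-positive are adequate.
3. Confirm CD89 on the monocytes, since IgA needs that receptor.
4. Expose 30,000 targets to each version at 0.05–1 µg/mL for 30 minutes at 37°C, then add 90,000 labeled monocytes for three hours so uptake can develop.
5. Measure the percentage of monocytes with p24 but no surface CD3, which excludes attached cells. Subtract each class's own irrelevant control, then compare the curves.
6. Carry the line along in parallel. Reports from different labs conflict and size is not a proven cause, so verify the target effect here.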